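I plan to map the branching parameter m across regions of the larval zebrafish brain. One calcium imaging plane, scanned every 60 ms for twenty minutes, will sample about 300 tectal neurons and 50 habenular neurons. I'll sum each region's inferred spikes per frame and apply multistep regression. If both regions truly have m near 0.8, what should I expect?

Differences between fish would be the usual worry, but both regions come from the same animal. They are unequally sampled, though, and a statistic that depends on the amount of signal can turn unequal sampling into apparent biology. In super-resolution microscopy, a scarce protein can seem poorly colocalised with a membrane marker, probably because its patchy signal weakens the correlation.

Your habenula is the poorly sampled partner. Expect it to read lower, and so falsely seem further from criticality.

That direction is a known property of this estimator: summing a fixed subset of neurons into slow frames biases m downward, severely below about 100 cells in simulations. Record more habenular neurons, then plot m against the size of random subsets from each region. Compare regions at one count on the plateau, provisionally at least 125, averaging repeated draws.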